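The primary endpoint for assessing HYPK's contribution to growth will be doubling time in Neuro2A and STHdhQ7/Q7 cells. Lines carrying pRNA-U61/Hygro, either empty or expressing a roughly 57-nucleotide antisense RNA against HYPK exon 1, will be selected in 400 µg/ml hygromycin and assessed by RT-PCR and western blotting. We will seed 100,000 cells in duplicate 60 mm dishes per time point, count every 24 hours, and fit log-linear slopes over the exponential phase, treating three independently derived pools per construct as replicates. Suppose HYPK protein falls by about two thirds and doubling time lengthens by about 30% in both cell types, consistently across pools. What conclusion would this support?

A cell in either arm undergoes transfection, hygromycin selection, trypsinisation and reattachment. These stresses are shared, and fitting only the exponential phase excludes the lag after seeding and later crowding. The antisense is transcribed continuously, so knockdown should persist through a few days of counting. Independent pools make integration effects an unlikely explanation.

What only the antisense cell experiences, besides losing HYPK, is the RNA itself. A 57-base duplex could activate double-stranded RNA sensors, or partial pairing could suppress another transcript, and every pool would share that effect. To explain the result, however, it would have to cut growth rate by about 23% persistently in both lines. A short, largely nuclear U6 transcript pairing with one message should produce little cytoplasmic duplex, and unintended partial matches generally silence poorly. This alternative is possible, but less likely than an effect of the measured protein loss, particularly as HYPK assists the handling and N-terminal acetylation of newly made proteins, on which a growing cell continually depends.

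The result would support the conclusion that HYPK contributes to normal growth in both lines, with depletion by two thirds lengthening population doubling time by about 30%. Counts alone would not distinguish slower division from increased death, or show that HYPK directly regulates the cell cycle. Rescue with antisense-resistant HYPK would make the attribution firm.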